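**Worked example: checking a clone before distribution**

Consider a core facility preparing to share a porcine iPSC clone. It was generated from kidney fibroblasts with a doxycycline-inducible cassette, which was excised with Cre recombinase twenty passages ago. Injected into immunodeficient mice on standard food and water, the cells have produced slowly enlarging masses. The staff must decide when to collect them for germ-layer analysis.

Collection follows the conventional schedule. Timing needs adjustment when a line still requires induced factors, because its tumors may dwindle during a long spell without doxycycline. Those tumors are first grown to about a centimeter under induction, then taken roughly seven days after it ceases. Here, twenty passages of growth after excision establish that self-renewal is independent of the cassette. The staff should therefore let the masses reach the usual permitted size or time limit, fix them, and look for pig-derived tissue from each of the three germ layers.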